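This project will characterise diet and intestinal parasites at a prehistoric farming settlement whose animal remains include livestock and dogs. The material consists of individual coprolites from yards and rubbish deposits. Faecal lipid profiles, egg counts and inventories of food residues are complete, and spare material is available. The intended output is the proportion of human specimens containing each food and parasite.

The usual first move would be to tally every specimen with human sterols and bile acids. That could mix dogs into the results, because such specimens can carry predominantly dog DNA. The error rate is unknown, so we will sequence every candidate, however typical it looks, and record disagreements.

1. We will extract about 0.25 g of interior material and obtain roughly 2–4 million shotgun reads.
2. Unique reads of at least 24 bases will receive lowest common ancestor assignments from a broad database containing human, dog and livestock genomes.
3. Dog and human counts, with the dog share of their sum, will be judged against blanks, adjacent sediment and coprolites of secure origin. No validated cutoff exists.
4. We will verify short fragments and terminal C-to-T damage, and assess contamination and dog consumption.

Human proportions will use specimens whose lipids and authenticated DNA agree. Dog-dominated specimens will be listed separately as conflicting and possibly canine, and DNA failures as unconfirmed. Helminth detection will continue to rest on microscopy.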